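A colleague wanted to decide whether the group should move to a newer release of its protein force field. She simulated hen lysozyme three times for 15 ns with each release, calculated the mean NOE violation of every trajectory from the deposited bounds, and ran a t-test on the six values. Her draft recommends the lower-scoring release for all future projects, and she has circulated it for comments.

The recommendation goes beyond the evidence. Her error bars describe how lysozyme runs differ from each other, whereas another protein might reverse the order altogether.

The scores also need recalculating. The experiment sees all conformations at once, so judging trajectories one by one exaggerates disagreement. She should obtain each run's distance as r = ⟨d^−3⟩^(−1/3), where d is the distance in a frame, and pool the three as R = [mean(r^−3)]^(−1/3), checking sixth powers too. Averaging max(0, R − bound) over every restraint then leaves one number per release.

She should also look at where the worst violations fall. If they gather on a single aromatic ring, for example, its assignment may need to be treated as ambiguous for both releases, with both outcomes shown. Removing each replicate in turn will test whether the preference holds.

That supports a statement about lysozyme. A group-wide choice calls for dozens of proteins, analyzed with force field as a fixed effect and protein as a random one. It should include hydrogen bonding, couplings and other structural measures, since improving one often worsens another.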